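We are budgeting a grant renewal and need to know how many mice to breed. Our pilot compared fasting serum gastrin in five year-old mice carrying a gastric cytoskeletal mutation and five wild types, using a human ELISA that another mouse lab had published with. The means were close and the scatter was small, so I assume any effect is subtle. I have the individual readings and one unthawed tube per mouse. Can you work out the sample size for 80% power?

Before calculating anything, run your kit on sera from about four mice with established hypergastrinaemia and four matched normal controls. A published human ELISA can miss high mouse gastrin, in which case both your small difference and your small scatter could be artefacts that extra animals will not fix. Evidence of this failure is sparse, so let those controls decide.

Require their geometric mean ratio, with a log-scale Welch interval, to show clearly about the elevation expected of that model. Add spikes and dilute a high serum down to normal concentrations, but do not rely on those alone. Human spikes cannot demonstrate recognition of mouse gastrin, and background can dilute linearly. If the control difference is missing or much too small, remeasure your unthawed tubes by mouse-validated radioimmunoassay and budget for that assay.

Then take s, the pooled standard deviation of ln gastrin, from the assay that works. For 80% power at two-sided 5% significance, you need roughly n = 16s²/(ln F)² per group, where F is the smallest fold change that matters. Round up generously, because your pilot estimates s poorly.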